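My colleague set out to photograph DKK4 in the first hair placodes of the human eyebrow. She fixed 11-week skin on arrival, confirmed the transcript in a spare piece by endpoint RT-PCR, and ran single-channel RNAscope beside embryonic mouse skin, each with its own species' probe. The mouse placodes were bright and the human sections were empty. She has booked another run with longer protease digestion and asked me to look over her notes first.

The empty sections may well be correct. Uncultured human fetal placodes have essentially no DKK4 detectable in situ, although they express other WNT targets. Her PCR could have amplified a trace, and her mouse slide tested a different probe, so neither justifies harsher digestion.

The next run should make a negative believable. She should add EDAR, FGF20 or SHH to the same or neighbouring sections, showing that she has cut through placodes with intact RNA. She also needs human tissue that contains the target. For this, she should keep fresh skin on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. A companion piece receives vehicle and should stain faintly, since culture alone induces some DKK4.

Clear staining after stimulation, with none in confirmed native placodes, supports reporting "below detection". Blank stimulated tissue means the probe or stimulation needs troubleshooting. Evidence for this species difference is limited, so her own controls matter, and trace or brief expression remains possible.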